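Does a blocker remove only what its label promises? Catalase destroys peroxide, so the antibacterial activity it removes from honey is credited to peroxide. Yet it also weakens the action of another ingredient, methylglyoxal, which can inflate peroxide's apparent share.

Ranolazine blocks a sodium current that lengthens the electrical pulse of mouse heart cells. The pulse should shorten, but it grows longer, probably because other currents are affected too. In both cases, a second action reaches the measurement and is charged to the first.

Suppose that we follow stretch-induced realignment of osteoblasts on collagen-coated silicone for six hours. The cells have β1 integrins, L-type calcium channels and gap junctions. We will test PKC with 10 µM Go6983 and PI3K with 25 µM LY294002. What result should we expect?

Each kinase, like the peroxide or the sodium current, is judged by one reagent, and so inherits all that reagent's effects. Here the possible second action is shared, since both drugs reportedly affect L-type channels. If realignment needs those channels, both may block it even if neither kinase matters. That is only a suspicion in these cells.

Two hits could thus reflect one off-target, which replication, viability and phosphorylation controls cannot expose. Add unrelated inhibitors: wortmannin at up to 1 µM, replenished and checked by phospho-Akt, and a PKC pseudosubstrate. Try the PKC activator PMA alone, and block the channels with nifedipine and diltiazem separately. Assign a kinase only where independent perturbations agree.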